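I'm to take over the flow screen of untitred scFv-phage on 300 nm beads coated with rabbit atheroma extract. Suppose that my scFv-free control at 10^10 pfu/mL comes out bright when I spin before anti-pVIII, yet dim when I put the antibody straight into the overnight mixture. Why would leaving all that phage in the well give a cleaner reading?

That is how this system behaves. Spinning early raises background at high titre, whereas direct addition keeps it low throughout 10^8 to 10^10 pfu/mL. My control has no scFv, so the particles themselves supply the extra signal.

Why the order matters is unresolved. Perhaps free phage soak up spare antibody and take it away, or perhaps spinning catches phage inside bead clumps. I needn't settle that to avoid mistaking yield for binding. I'll add anti-pVIII directly at 1 µg/mL, wait an hour at room temperature, then spin and wash once in PBS before the secondary.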